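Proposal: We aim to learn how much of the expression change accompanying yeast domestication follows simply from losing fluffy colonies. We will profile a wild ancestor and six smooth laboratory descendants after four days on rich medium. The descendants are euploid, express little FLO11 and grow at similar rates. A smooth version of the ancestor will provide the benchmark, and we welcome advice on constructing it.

Review: Your benchmark must be engineered to lack one property. Because cellular functions share machinery, such engineering often removes others, whose effects are then charged to the first. Disabling a membrane protease's catalytic residues, for example, can also end its protective binding to a partner, making cleavage seem necessary when it isn't.

The tempting construction here is flo11Δ. Besides removing structure, it changes many transcripts, including those of FLO11's upstream regulators, probably by interrupting feedback. Your descendants, already low in FLO11, may resemble it for that reason. You would then attribute too much of domestication to colony shape, which by itself can affect very few genes.

I suggest deleting CIS3 in two independent isolates. It may behave differently in your ancestor, so require smooth colonies that retain most FLO11 expression, and try other structural genes if necessary. Use the quietest smooth mutant as the benchmark, and keep flo11Δ only as a separate probe of Flo11 loss.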